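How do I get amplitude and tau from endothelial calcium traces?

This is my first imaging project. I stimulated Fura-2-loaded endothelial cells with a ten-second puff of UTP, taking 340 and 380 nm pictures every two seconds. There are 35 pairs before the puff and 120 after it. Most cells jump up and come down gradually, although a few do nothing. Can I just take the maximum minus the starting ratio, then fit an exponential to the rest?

You need one more operation first, which is to find out where the ratio would have gone without UTP. People often expect division to take care of fading, but fluorescence at the two excitation wavelengths can die away at different rates. If the ratio sags as a result, you get too small an amplitude and too short a tau. If it climbs, both come out too large. Tau usually suffers more.

Line up your pictures, take off the background and divide 340 by 380. Make a trace R(t) for each cell, plus a smoother one averaged over everything covered by cells.

On that smoother trace, fit D(t) = a·exp(−bt) to **points 1 to 35 only**, and don't force b to be positive. Adding the last few points looks like a good way to steady the fit, but cells frequently haven't finished recovering, so you would be fitting away real calcium.

Now calculate D for all 155 time points. If it barely changes compared with your smallest response, you can use the ratios as they are. Otherwise, use Rc(t) = R(t)·D(0)/D(t).

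Next, take each cell's first 35 corrected values, throw out those more than two standard deviations from their mean, average the remainder and subtract it. The maximum is now your amplitude A, at time tp. Fit what follows with A·exp[−(t − tp)/τ]. You can also quote 1/τ as the rate constant and A/τ as the starting recovery rate. Plot the residuals, because the shape is only an approximation. An extra constant handles a plateau, though it won't fix drift.

Your do-nothing cells provide a handy test, as they should now be flat from start to finish. Nudge b up and down by its uncertainty to see whether your answers hold, and be skeptical of huge taus from faint cells. If the opening frames contain spikes or barely constrain b, record again with a longer, quiet baseline under the same illumination throughout.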